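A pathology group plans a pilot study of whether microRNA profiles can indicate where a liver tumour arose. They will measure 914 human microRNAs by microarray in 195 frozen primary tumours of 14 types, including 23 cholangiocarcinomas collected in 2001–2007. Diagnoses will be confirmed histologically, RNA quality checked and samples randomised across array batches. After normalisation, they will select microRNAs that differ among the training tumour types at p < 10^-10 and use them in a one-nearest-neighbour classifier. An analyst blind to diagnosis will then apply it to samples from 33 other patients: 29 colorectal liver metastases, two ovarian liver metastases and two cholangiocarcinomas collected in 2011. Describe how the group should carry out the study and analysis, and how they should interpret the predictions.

The group should confirm diagnoses, apply RNA quality criteria and randomise batches as planned. They should fix the normalisation, selected microRNAs and distance measure using only the 195 training tumours. Any cross-validation should repeat feature selection within each fold. The blinded analyst then assigns each test sample the type of its nearest training neighbour, and the calls are recorded before diagnoses are revealed.

With 914 candidates and a single-neighbour rule, overfitting is a natural thought. However, the threshold is so strict that far fewer than one microRNA should pass by chance. The test patients also contribute nothing to selection or training, so fitting to noise would tend to lower their accuracy. The cholangiocarcinomas are divided by collection date, which leaves no opportunity to choose a flattering split. The test is therefore a fair one.

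Results should be presented as a confusion table, with counts and exact confidence intervals for each diagnosis. Colorectal metastases make up 29 of the 33 samples and will dominate overall accuracy, while the ovarian and cholangiocarcinoma pairs are too small to give useful sensitivity estimates.

If most colorectal metastases are called colorectal, the group can conclude that these tumours retain a recognisable microRNA signature of their origin in the liver. Correct calls for the other four samples would be encouraging preliminary evidence for those types. Together, that would be a successful pilot and would justify a larger, more balanced validation.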